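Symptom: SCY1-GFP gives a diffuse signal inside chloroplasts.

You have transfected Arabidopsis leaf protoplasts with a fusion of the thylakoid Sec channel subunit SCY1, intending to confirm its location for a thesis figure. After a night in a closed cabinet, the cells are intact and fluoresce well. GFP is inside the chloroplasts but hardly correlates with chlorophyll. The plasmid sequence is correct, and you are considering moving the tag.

Likely cause: Without light, SCY1 is imported but can remain in the stroma. A weaker proton motive force is the suspected, unproven explanation. Change the incubation before recloning.

For today's cells: Illuminate for five hours and image again. Add cycloheximide when illumination begins to test whether existing protein relocates. This rescue is only lightly documented, so confirm it as follows.

For the next transfection:

1. Use plants on a reversed cycle of 12 hours light and 12 hours dark, so that incubation coincides with their day.
2. Co-transfect an inner envelope marker and prepare a soluble stromal marker control.
3. Split the washed cells in W5. Keep one plate under the plants' growth light and one dark, both at 22 °C for 12 hours.
4. Correlate GFP with chlorophyll and the envelope marker in about 16 cells from each.

Interpretation: Expect chlorophyll correlation near zero for stromal protein and roughly 0.7 after delivery. Use the lit cells if SCY1 shifts while the stromal marker stays separate. This establishes association, and insertion still needs biochemical confirmation.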